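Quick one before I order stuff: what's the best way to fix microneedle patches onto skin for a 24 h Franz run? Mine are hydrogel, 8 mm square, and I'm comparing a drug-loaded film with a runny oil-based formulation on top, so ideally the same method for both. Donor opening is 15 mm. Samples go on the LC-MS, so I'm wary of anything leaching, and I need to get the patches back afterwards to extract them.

I'd hold each patch under a rigid 316 stainless steel grid, clamped into the cell over a thin spacer ring that leaves room to swell. Under liquid, a loose weight, even on mesh, can let the needles lift out, and since they need water from the skin to swell, that cell delivers nothing. Skip adhesives. Tapes and glues can leach into oil and contaminate the LC-MS, and cyanoacrylate makes clean recovery difficult.

Order grids and rings to fit your flange. Start with both 0.5 mm thick, a 15 mm hole in the ring and about 60 mm² of openings in the grid's centre. The right spacer depends on your backing thickness and swelling, so get a few thicknesses and pilot both formulations. The film can go under the same grid if you allow for its thickness, or under a 5 g steel weight. Sonicate the metal in methanol before use. Your patch is 11.3 mm across the diagonal, so it can swell by only about a third before touching the wall. Soak a spare to check.

Blot the skin dry, support it on dental wax, position the ring and insert the patch with an applicator or firm pressure for 30 seconds. Add the film if using it, then the grid and donor chamber, and clamp the stack. If the film needs wetting, use a consistent 10 to 20 µL of water. For oil, pipette about 1 mL over the grid. Cover the top with foil, with any Parafilm outside it.

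Runny oil will also reach the surrounding skin, so include an oil control without needles. If you need to confine it, try a PTFE ring around the patch, checked for leaks with dyed oil.

At 24 hours, pipette off the oil, unclamp and check that the needles are swollen and still embedded. Lift the patch with a flat spatula, since swollen hydrogel tears easily. Rinse the grid and ring for your mass balance. Before the real run, put one blank assembly through the whole procedure and spike its extracts to check for ion suppression.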